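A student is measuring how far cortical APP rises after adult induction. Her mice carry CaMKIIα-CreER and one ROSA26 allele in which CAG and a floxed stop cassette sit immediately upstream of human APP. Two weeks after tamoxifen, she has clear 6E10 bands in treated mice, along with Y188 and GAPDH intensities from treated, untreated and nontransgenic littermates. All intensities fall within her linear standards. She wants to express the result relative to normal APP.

When Cre acts through a tTA converter, an untested combination can be silent despite a strong promoter. Here excision lets CAG drive APP directly, and human protein is visible, so ordinary quantification applies.

Y188 intensity is proportional to total APP concentration multiplied by the amount loaded. GAPDH tracks loading, so dividing by it cancels that factor. Nontransgenic mice supply the ratio for endogenous APP alone. Fold expression is therefore each mouse's APP/GAPDH ratio divided by the nontransgenic mean ratio. She should report each group's mean and spread.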